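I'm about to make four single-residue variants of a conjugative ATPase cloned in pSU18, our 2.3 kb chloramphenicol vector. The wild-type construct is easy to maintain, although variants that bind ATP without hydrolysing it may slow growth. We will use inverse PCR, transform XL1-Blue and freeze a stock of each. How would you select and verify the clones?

Your changes may carry a cost, and you will only examine them after many rounds of replication. During that time, a rare molecule that gets around the cost can become the majority. Virologists meet this when a crippled, self-copying viral RNA seems healthy because wild-type sequence has overtaken it within days.

For you, the opportunity comes as colonies and broth cultures grow, so the frozen stock could be a derivative that makes the variant look well tolerated. Rereading the mutated site exposes the viral takeover, but it would miss the route known for your vector.

With a taxing insert, the usual 25 µg/ml chloramphenicol can select for IS10, a mobile element in XL1-Blue, inserted between the cat promoter and coding sequence. It probably boosts resistance, and it leaves your gene untouched. Plate and grow at about 10 µg/ml instead, going higher only if untransformed cells grow, and freeze early. Besides sequencing the insert, cut it out with enzymes that spare IS10, and reject clones showing a 3.6 kb backbone. Do this for all four, since one substitution can make a stable construct susceptible.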